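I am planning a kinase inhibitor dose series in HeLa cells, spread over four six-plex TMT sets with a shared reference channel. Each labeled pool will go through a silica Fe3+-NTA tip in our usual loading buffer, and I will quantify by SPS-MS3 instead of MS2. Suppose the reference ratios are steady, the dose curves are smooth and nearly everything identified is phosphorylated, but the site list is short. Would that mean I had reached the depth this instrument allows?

My peptides will already carry TMT when they meet the resin, and that matters whichever scan I use. Labeled phosphopeptides can pass through Fe3+-NTA, probably because the tag weakens retention. A short list could therefore reflect material that never reached the instrument. The reference and the doses would be lost together, leaving tidy curves, and high specificity would tell me only about the eluate. I need a recovery measurement before I blame MS3.

1. I will split a spare digest, label one half and mock-label the other, then desalt both.
2. I will load equal amounts of each in our usual buffer and in 0.5% acetic acid, making four conditions. The usual arm will follow our current protocol.
3. For the milder arm, I will equilibrate the tips with 0.5% (v/v) acetic acid at pH 3.0 and load in 0.5% acetic acid. I will wash with 1% trifluoroacetic acid in 80% acetonitrile, then with 0.5% acetic acid, elute with 200 mM ammonium dihydrogen phosphate and desalt. This suits six-plex HeLa material at 25 µg per channel.
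4. I will save all flow-throughs and washes and enrich them again.
5. Using precursor intensities, I will calculate the fraction lost as re-enriched phosphopeptide signal divided by that signal plus the first eluate's. Raw signals and identification counts would mislead me, because labeling changes both.
6. Since peptides that never bind will escape twice, I will also compare labeled standards added before and after enrichment to get absolute recovery.

If the labeled half loses more, I will look to the label or its by-products. If both lose equally, I will examine buffer, handling and capacity. If our buffer loses little labeled material, I will keep it and turn to the acquisition settings. If the milder load loses less with acceptable specificity, I will use it for all four sets and size the input from its labeled recovery.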